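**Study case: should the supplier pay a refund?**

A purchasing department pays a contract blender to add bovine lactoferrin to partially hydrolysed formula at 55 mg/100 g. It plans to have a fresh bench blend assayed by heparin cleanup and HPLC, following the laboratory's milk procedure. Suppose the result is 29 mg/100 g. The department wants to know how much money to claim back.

**Would that reading justify a claim?**
No. Extracting once in pH 8 phosphate, though fine for milk, misses about half the lactoferrin added to some partially hydrolysed formulas.

**What comes first?**
Laboratories' findings vary, so test this blend, spiked and unspiked, using two warm phosphate extractions. Recovery is the difference divided by the spike.

**Which result should determine the refund?**
Use that extraction's result if recovery is 90–110%. If lower, base any claim on reanalysis in 200 mM phosphate (pH 6.0) with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20.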